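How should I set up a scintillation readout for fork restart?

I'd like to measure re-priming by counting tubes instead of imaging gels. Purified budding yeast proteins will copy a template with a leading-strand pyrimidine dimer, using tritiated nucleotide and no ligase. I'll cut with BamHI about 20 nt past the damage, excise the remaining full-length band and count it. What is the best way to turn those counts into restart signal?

Find out what is in the slice first. Some lagging-strand daughters survive that cut, and a counter adds their label to that of the re-primed DNA, overestimating restart.

Make a parallel phosphorus-32 sample, digest it identically, and run a native gel with a denaturing second dimension. Re-primed daughters give stalled and restart strands, which should be absent both from an undamaged-template reaction and from one lacking Mcm10. Okazaki fragments reveal the contaminant.

Since counting needs clean material, use a template with three sites spanning about 20 to 85 nt past the dimer. Digest with 1 μL each of BamHI, PmlI and AgeI-HF in 1X CutSmart at 37°C for 1 h. This removes nearly all the lagging-strand contamination while restart strands remain. Either the farther sites or the extra chances to cut could be responsible, so copy the whole digest.

Daughters with gaps ending before the last site will be lost. Once the strand gel confirms that Okazaki fragments have cleared on your template, count the slices and report a lower bound.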